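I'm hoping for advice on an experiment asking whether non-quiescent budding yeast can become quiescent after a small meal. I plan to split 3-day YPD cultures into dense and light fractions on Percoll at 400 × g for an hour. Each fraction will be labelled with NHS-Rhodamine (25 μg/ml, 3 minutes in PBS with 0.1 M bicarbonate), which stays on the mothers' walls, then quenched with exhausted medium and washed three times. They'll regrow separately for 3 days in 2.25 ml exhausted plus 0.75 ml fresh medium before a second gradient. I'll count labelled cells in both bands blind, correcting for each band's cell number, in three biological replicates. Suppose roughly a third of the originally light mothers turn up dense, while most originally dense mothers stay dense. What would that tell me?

Rhodamine identifies the original cell walls, while Percoll reports buoyant density, which largely follows stored trehalose and glycogen. Unlabelled daughters therefore can't account for your result, provided you score single cells, since a dense daughter could drag an attached mother down.

If no light mothers converted, you would see only a small labelled population in the dense band, from imperfect separation. Reaching a third would require badly mixed starting fractions or extensive selective lysis. Contaminating dense cells can't multiply their way there, because the label stays with the mother. Rebanding a sample immediately after labelling would measure that background.

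Density is also a proxy for quiescence: a cell could store sugar without gaining the other traits. However, three days is long after this small meal runs out, so a passing response to feeding is less likely than a settled state.

I would conclude that a substantial minority of light mothers can join the dense, operationally quiescent fraction, while dense mothers mostly remain in it or return to it. The light state is therefore not always terminal. To call the converts functionally quiescent, check that they are unbudded, viable and heat resistant. To credit the meal itself, include an exhausted-medium-only control.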